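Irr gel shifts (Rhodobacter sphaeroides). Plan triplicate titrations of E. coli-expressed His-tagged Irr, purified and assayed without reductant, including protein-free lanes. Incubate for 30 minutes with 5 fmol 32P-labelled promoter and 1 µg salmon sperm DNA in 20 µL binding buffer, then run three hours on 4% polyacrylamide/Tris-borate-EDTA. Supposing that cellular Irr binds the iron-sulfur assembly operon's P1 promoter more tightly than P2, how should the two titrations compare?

I first want to know whether the purified protein will recognise DNA as cellular Irr does. The lack of reductant makes me consider oxidation, but Irr is a Fur-family, heme-responsive regulator, and it doesn't need an oxygen-sensitive iron-sulfur cluster to bind DNA. Some oxidation, or heme carried over from E. coli, could lower the active fraction. With one preparation used for both probes, that would move both curves towards higher total protein. To reverse their order, it would have to change sequence preference, and I see no particular reason to expect that.

Next I wonder whether the assay could hide a real difference. The probe is at 0.25 nM, so both titrations would become stoichiometric only if their effective dissociation constants were around that value or lower. The salmon sperm DNA, at 50 µg/mL, makes this less likely by competing for Irr, and it does so equally in both series.

Then there are the three hours in Tris-borate-EDTA, during which complexes could dissociate or lose loosely bound metal. Erasing the comparison would take nearly complete loss of both complexes, and reversing it would require the tighter complex to be much less stable in the gel. Low ionic strength and confinement in the gel generally help complexes survive, and any loss is more likely to affect the weaker one, exaggerating the difference.

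I therefore expect P1 to shift at lower Irr concentrations than P2 and to reach half-maximal binding sooner, giving a lower apparent dissociation constant. At a given subsaturating concentration, more P1 should be bound, while the protein-free lanes show only free probe. P2 may catch up at high protein or remain incompletely shifted. I would run the plan as written and treat the midpoints as apparent affinities, whose ratio needn't exactly match the cellular one.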